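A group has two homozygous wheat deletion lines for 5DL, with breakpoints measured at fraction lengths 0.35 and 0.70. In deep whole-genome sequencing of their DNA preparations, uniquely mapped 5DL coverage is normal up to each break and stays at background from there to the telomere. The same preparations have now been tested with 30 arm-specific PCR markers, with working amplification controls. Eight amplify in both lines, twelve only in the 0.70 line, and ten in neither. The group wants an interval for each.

Let a marker lie at position x, and let a line break at b, both measured from the centromere. The shortened chromosome carries the marker when x is less than b. PCR samples the entire genome, so a band appears if either x is less than b or the marker survives somewhere else.

A band therefore implies a proximal position only when the second possibility is excluded. Microscopy of the shortened arm cannot exclude it. Wheat 1AL6, for example, has a nominal break at 0.56 yet appears to retain some markers from beyond 0.61, so that arm is better binned with 1AL1 and 1AL3.

Here, sequencing has sampled the entire genome of the very DNA used for PCR. A retained fragment would contribute reads wherever it sat, and coverage beyond both breaks is at background. The second possibility drops out, leaving the ordinary rule: presence means x is less than b, and absence means x is greater.

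Applying this to both lines puts eight markers between the centromere and 0.35, twelve in 0.35–0.70, and ten in 0.70–1.00. The group can report those intervals as they stand.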